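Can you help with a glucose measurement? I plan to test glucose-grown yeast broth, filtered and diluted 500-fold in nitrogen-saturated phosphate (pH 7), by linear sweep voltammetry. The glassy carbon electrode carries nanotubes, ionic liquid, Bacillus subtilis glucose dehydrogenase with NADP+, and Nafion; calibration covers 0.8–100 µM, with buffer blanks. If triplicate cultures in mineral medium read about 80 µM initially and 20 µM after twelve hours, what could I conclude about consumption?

You could conclude that the cultures consumed about three quarters of their glucose in twelve hours. Correcting for the 500-fold dilution, the broth fell from about 40 mM to 10 mM, or from 7.2 to 1.8 g/L. That is 30 mM consumed, at an average of 2.5 mM per hour (0.45 g/L per hour), although the actual rate will have changed as the yeast grew. Both readings lie comfortably within your calibration.

With fermentation broth, it is natural to ask whether something else is being read as glucose. The enzyme has some activity on certain other sugars, but a mineral medium fed only glucose should contain very little of them. The main product is ethanol, at most about 60 mM from the glucose used, or 120 µM after dilution. It is not a substrate for this enzyme and is barely oxidised on carbon at neutral pH at the potentials used for NADPH. Glycerol and organic acids such as acetate are less abundant and similarly unreactive, and Nafion tends to exclude anions. The dilution also leaves the phosphate in control of pH.

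Nothing in this broth is therefore likely to supply an appreciable part of the 20 µM signal. Report roughly 75% consumption, with the mean and standard deviation of the decrease across your three cultures.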